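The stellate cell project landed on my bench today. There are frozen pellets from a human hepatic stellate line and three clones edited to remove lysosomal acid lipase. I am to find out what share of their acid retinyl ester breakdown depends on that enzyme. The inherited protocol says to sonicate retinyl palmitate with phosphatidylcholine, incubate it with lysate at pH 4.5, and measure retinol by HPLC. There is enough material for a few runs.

The only phospholipid in that recipe is phosphatidylcholine (PC), which has no net charge. Lysosomal acid lipase (LAL) needs negatively charged lipid for full activity, so I would be handicapping the very enzyme I want to measure. If these cells carry other acid lipases, as liver does, I could wrongly call LAL dispensable.

I will make the main emulsion with 45 µM PC/phosphatidylinositol, 3:1 molar, plus 17 µM bis(monoacylglycero)phosphate. A second, with 45 µM PC alone, will favour the other enzymes. Each lysate goes onto both, with matched protein and detergent, under three conditions: vehicle, 20 µM Lalistat 2 and 20 µM orlistat.

My LAL estimate will be retinol release with vehicle minus release with Lalistat. I will record the resistant rate separately in absolute units. I expect the charged emulsion to separate parent and clones more clearly, Lalistat to leave true knockouts almost untouched, and orlistat to remove most activity.

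Evidence for near-normal knockout totals is slim and comes from mouse liver, so this first run must establish what happens in my cells.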